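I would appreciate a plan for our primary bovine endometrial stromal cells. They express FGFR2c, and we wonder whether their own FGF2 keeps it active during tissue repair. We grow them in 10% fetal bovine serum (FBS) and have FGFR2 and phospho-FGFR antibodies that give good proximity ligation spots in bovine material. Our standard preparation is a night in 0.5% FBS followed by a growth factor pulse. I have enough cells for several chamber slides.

Put your main experiment in 10% FBS. FGF2 production can depend on serum, so your standard preparation could erase the activity you want to see. The growth factor pulse would still work, making a false negative look convincing.

That concern rests on a single human cancer line. Other labs have had mixed results, including FGF loops that persist without serum, so this plan checks how your bovine cells behave.

1. Grow the cells for about 48 hours to 60–70% confluence. Wash, then give the main slides fresh 10% FBS and the comparison slides 0.5% for 16 hours.
2. For the final 30 minutes, give each set four treatments: vehicle, 10 ng/mL FGF2 with vehicle, 300 nM infigratinib, and FGF2 with infigratinib. Include 5 µg/mL heparan sulfate in all of them.
3. In extra full-serum chambers, compare overnight neutralizing anti-FGF2 with matched IgG. Begin at 25 µg/mL and titrate, as that dose is borrowed from organoid growth assays. Choose an antibody that binds bovine FGF2, from a host your probes do not recognize.
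4. Wash another full-serum chamber and move it to low serum for just the last 30 minutes, to see whether the signal outlasts serum removal.
5. Fix for 30 minutes in 4% paraformaldehyde. Run the ligation assay with single-antibody controls, and divide spots by nuclei.
6. Stain for FGF2 at both serum levels, using chambers that received no added ligand.

Cellular FGF2 together with high basal signal that infigratinib reduces is consistent with a loop. Extra FGF2 may add little if activation is near its ceiling. If starvation lowers ligand and basal signal while the pulse restores phosphorylation, suspect that it broke the loop. If ligand is preserved, you can use low serum for its cleaner background.

Finally, serum may carry activators of its own. Neutralization identifies the ligand, but you need FGF2 knockdown to show that your cells supply it.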